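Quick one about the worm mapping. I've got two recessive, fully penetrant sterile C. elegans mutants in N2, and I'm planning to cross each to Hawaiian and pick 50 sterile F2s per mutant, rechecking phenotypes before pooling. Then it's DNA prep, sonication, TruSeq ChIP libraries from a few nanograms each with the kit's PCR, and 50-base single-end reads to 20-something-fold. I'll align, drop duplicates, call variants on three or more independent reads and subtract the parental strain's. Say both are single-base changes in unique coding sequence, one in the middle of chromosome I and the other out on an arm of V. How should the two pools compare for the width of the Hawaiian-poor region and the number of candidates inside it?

Each pool samples 100 recombining chromosomes, so both should resolve a similar genetic distance, roughly a few centimorgans at your depth. That doesn't translate into equal physical distance. The centre of I recombines at roughly 1 cM/Mb or less, whereas the arms run several times higher. The centre is also more gene-dense.

One concern is that amplifying a few nanograms could leave coverage gaps. But a nanogram holds about ten thousand haploid worm genomes, so even modest library conversion supplies far more molecules than you will sequence. PCR will thin some extreme-composition sequence, but unique coding sequence is usually well covered. At around 20-fold, a homozygous change should comfortably exceed three independent reads.

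The two chromosomes also differ in ways that can lower the Hawaiian fraction without linkage to your mutation. The peel-1/zeel-1 incompatibility on the left of I kills many Hawaiian homozygotes. These are already rare in your chromosome I pool, so the effect there is small. In the V pool it should produce a shallow extra dip on I, towards a third Hawaiian. Likewise, divergent Hawaiian stretches on the arms of V align poorly to N2 with short reads, and subtracting parental variants won't correct that. These give patchy local dips, so use well-mapping SNPs and look for a sustained fall towards zero.

Expect the chromosome I mutant to give the wider region and more candidates. As rough estimates, it should span several megabases, against about one megabase or less on the arm of V. With a typical EMS load, that means a handful of protein-changing candidates on I and perhaps one or two on V. Chance crossovers will shift those numbers, and a position at the recombination-poor tip of V would widen its interval, but both causal changes should be recovered with the plan as it stands.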